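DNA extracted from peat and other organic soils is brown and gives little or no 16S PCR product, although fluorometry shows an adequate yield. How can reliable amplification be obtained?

The likeliest cause is humic substances, which co-purify with DNA and inhibit the polymerase. Try the extract at 1:10, 1:50 and 1:100, with nonacetylated BSA at 0.4 to 0.8 µg/µL final concentration and an inhibitor-tolerant polymerase. This is often enough.

In the same run, spike a known amplifiable template into a reaction containing undiluted extract. If it fails there but works alone, inhibition is confirmed. If both work, check the extract on a gel for degraded or scarce DNA, since humics can also distort fluorometry. If neither works, troubleshoot the PCR reagents and cycling.

When dilution leaves too little template, clean the DNA with a dedicated kit such as Zymo OneStep PCR Inhibitor Removal or DNeasy PowerClean Pro. PVPP spin columns are a cheap alternative, and agarose gel purification is a good fallback. Repeated ethanol precipitation helps little because humics precipitate too.

For stubborn samples, re-extract with PowerSoil Pro using only 50 to 100 mg of material, so the inhibitor removal step isn't overloaded. Dry peat soaks up lysis buffer, so use less still or add extra buffer.

Settle the method on a few of the darkest samples, then apply it throughout, including blanks. Judge success by amplification, as even colourless extracts can inhibit. In qPCR, a tenfold dilution should add about 3.3 cycles once inhibition is gone.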